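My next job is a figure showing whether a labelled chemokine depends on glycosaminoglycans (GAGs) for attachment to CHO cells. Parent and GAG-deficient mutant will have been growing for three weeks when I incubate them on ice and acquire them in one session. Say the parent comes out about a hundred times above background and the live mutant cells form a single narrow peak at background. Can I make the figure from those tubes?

A cytometer records cells individually, so a mixture of strong binders and nonbinders appears as two populations. That is how an anti-heparan sulfate stain exposes a deficient stock containing cells that make the sugar. Such cells can take over within weeks, as is known from one pgsB-618 stock, so the time in culture makes me pause.

What harm would they do? They would pull the mutant's mean towards the parent's and hide a real dependence. With substantial chemokine binding on the mutant, I would need the antibody to tell a mixed culture from binding to something else.

But the mutant I am picturing has a single peak at background, in the very session where the parent is bright. Cells with parental binding would sit about two decades higher, where I could hardly miss them. The chemokine histogram already answers the question for this passage, and extra staining or subcloning would not change my reading.

I'll overlay the histograms, give the background-corrected medians, and conclude that the chemokine's binding to these cells depends on GAGs.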